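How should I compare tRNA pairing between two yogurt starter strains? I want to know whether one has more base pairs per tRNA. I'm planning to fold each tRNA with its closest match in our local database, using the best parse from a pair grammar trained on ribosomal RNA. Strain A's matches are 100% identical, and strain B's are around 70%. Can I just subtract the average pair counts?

That subtraction could show a difference created by your inputs. Strain A's tRNAs would be aligned to themselves, which makes this kind of grammar predict about 20% more pairs than folding alone, without a net gain in real ones. Strain B's would get the accuracy benefit of diverged partners. Widen the database and give both strains homologs at 55–80% identity, ideally the same partner for corresponding tRNAs. Where a tRNA has only identical matches, fold it and its counterpart with the single-sequence grammar. Then compare the counts.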